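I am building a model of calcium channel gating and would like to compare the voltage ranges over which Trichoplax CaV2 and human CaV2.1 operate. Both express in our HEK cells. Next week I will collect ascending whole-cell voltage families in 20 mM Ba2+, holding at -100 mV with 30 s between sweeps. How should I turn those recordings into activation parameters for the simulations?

Change the recordings first: give both channels 50 ms at -200 mV directly before every test step. Otherwise, Trichoplax CaV2 Ba2+ currents fade over successive pulses, even with 60 s rests. Your later steps would be underestimated, and the model would probably inherit an overly negative midpoint.

The remedy is empirical, so verify that repeated +10 mV steps with the prepulse give constant peaks and steady leak. Then calculate conductance as G = I/(V − Vrev), fit a Boltzmann curve, and put each channel's midpoint and slope into your simulations.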